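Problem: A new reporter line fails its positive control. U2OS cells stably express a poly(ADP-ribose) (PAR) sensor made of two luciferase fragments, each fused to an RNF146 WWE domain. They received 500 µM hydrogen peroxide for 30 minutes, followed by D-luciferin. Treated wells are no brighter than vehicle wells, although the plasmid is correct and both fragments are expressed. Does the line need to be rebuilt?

The usual positive control borrows its peroxide dose from immunoblotting, which is about ten times too much for this reporter. After 30 minutes, luminescence rises between roughly 12.5 and 50 µM, and higher doses suppress it. At 500 µM, a working sensor can look dead while PAR is still present. Oxidative interference with the luciferase readout is suspected but unproven.

Lower the dose before altering the construct or the timing.

1. Seed 5,000–20,000 cells per well in a 96-well plate the day before, with about eight wells per condition.
2. If possible, also seed a matched line carrying the nonbinding WWE mutation R163A on the N-terminal luciferase fragment. A single T2A-linked vector keeps the two fragments at similar levels.
3. Treat both lines for 30 minutes with vehicle or twofold peroxide steps from about 3 to 200 µM. If only one dose fits, use 50 µM, or 25 µM for more margin.
4. Change to medium containing 150 µg/mL D-luciferin, wait four minutes, and read.
5. For each line and dose, divide mean treated luminescence by that line's mean vehicle luminescence.
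6. Adopt a dose at which the sensor's curve is still climbing. Confirm there that a PARP inhibitor lowers the signal and that inhibiting PARG, the enzyme that degrades PAR, raises it.

A sensor that rises while the mutant stays flat is reporting PAR and does not need rebuilding. If both lines dim, the treatment is interfering with the readout. Do not reject a low-dose response because a parallel blot is blank, since blots are much less sensitive.

The 50 µM ceiling rests on one osteosarcoma line and a D-luciferin reporter. Repeat the titration whenever you change the cells, density, medium, exposure time or luciferase.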